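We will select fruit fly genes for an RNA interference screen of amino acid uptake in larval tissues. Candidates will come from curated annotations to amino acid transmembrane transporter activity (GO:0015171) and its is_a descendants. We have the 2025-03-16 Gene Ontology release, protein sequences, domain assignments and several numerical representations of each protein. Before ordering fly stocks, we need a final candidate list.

The priority is to verify that the descendant terms describe amino acid transport. Curation supports a gene's assignment to a term, but that term can have a wrong parent. In this release, glutamate-gated ion channels (GO:0004970) descend from our root even though they pass inorganic ions. Flies have many relatives of these receptors, so an unchecked query could waste stocks. We will establish the actual number by counting.

1. We will export the root and all its is_a descendants, together with their definitions and directly annotated genes.
2. We will read every term that supplies a gene. Its definition must require an amino acid to cross the membrane, so binding or gating alone will not qualify. We will trace each failing term toward the root to find the wrong link. This step will receive most of our review time.
3. We will subtract each misplaced term and its descendants, including the GO:0004970 branch. Any change of release will prompt a fresh check.
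4. We will collect genes by matching direct annotations to the remaining terms, since previously propagated tables may already contain the mistake. A gene from a removed branch will stay if it has independent, valid transport support.
5. We will summarize candidates by family, domain and other functions, investigate surprising groups, and confirm that glutamate receptors have left while established transporters remain.

As a secondary check, we will standardize each representation, retain principal components explaining 95% of the variance, and run an Isolation Forest. Proteins flagged in at least half of the representations will be inspected and judged on their biology. Unusual transporters can be flagged, while a large misplaced family can cluster together and go unnoticed.

Should the list later train a predictor, purely statistical exclusions will be confined to training folds, and good scores will not count as proof of correct labels.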